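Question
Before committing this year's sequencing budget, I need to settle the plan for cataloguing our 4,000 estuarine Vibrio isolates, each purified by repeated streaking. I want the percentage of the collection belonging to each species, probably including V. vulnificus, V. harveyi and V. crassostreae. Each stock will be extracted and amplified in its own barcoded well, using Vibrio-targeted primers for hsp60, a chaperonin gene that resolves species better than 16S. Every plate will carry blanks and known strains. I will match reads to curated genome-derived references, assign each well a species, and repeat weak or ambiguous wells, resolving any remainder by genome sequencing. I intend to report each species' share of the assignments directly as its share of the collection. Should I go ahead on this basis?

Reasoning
The quantity wanted is the fraction of 4,000 isolates belonging to each species, so the question is whether anything makes a well's assignment wrong or makes some species drop out of the count.

Unequal amplification is the usual objection to percentages from amplicons. It would matter if the isolates were pooled before PCR and reads were counted. Here each isolate is amplified separately and counts once, whether it yields five hundred reads or fifty thousand. Differences in extraction yield and gene copy number fall away for the same reason.

Primer mismatch could still make one species fail altogether, and discarding those wells would understate its share. However, weak wells are repeated and the remainder go to genome sequencing, which does not depend on these primers. Those isolates therefore stay in the denominator and receive a name.

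Mixed stocks would undermine the rule of one species per well. Repeated streaking should make them uncommon, and a substantial mixture would generally show up as an ambiguous well and be followed up. Stray reads from neighbouring wells are unlikely to outnumber those from a cultured isolate, while the blanks and known strains would reveal widespread contamination or a misoriented plate.

Misnaming close relatives is the most credible remaining risk. As a matter of known Vibrio biology, V. harveyi and V. crassostreae each belong to a tight cluster of species, and recombination can occasionally make one gene misleading. Yet hsp60 generally separates these groups well, genome-derived references avoid most database mislabelling, and uncertain matches already lead to genome sequencing. A few confident errors may remain, but nothing stated suggests enough to move the percentages materially.

Finally, culturing favours some species over others, so these shares need not match those in the estuary. The stated claim concerns only the collection, and every member is being examined, so neither culture bias nor sampling error affects it.

The plan is very likely to deliver what is wanted. Go ahead as written, and report each species' share of the assignments as its share of the collection.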